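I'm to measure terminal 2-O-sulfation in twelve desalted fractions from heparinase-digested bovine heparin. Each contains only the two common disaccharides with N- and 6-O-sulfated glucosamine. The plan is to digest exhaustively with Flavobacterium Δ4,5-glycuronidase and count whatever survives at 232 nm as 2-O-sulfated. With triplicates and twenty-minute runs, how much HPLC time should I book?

The booking depends on whether one enzyme is enough, since I'd be assigning a structure from a failure to react. That goes wrong whenever a reaction needs something besides the feature being tested. With 3-O-sulfated tetrasaccharides, this enzyme often leaves a free 2-OH end uncut, probably in part because it prefers a 6-O-sulfated neighbour. For those I'd need time for 2-O-sulfatase digests and ultraviolet spectra, or I'd overcount sulfation.

But mine are ordinary disaccharides, both with the favoured glucosamine. The one with a free 2-OH is a textbook substrate, and the other is blocked by its 2-O-sulfate. Survival therefore means what the plan says it means.

Glycuronidase alone will do. Twelve fractions, treated and untreated, in triplicate, make 72 injections. I'll book 24 hours, plus the usual equilibration and standards.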